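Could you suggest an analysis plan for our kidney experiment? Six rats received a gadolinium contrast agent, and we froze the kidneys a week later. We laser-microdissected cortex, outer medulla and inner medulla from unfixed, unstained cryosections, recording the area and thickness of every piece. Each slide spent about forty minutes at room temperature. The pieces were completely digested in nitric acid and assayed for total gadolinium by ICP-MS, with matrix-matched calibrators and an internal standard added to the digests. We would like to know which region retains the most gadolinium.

Compare the three regions directly, using the measured concentrations paired within each rat.

Microdissection can give a false ranking when an intact drug breaks down during handling, or resists extraction, to a different degree in each tissue. Standards added afterward miss those losses, and in that setting I would ask for matching homogenates of every tissue. You, however, are measuring an element after complete digestion. Gadolinium stays in the section during those forty minutes whatever happens to the molecule carrying it, and digestion leaves no tissue to hold it back. You have no need for a homogenate arm or regional recovery factors.

Here is how I would proceed.

1. Review the routine run checks, including calibration, quality controls, blanks and internal standard response. Confirm that the samples lie within the quantifiable range, and flag any that do not.
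2. Multiply each blank-corrected digest concentration by the digest volume and any dilution factor to obtain the amount of gadolinium.
3. Divide that amount by the tissue volume, which is the collected area multiplied by section thickness.
4. Average replicate collections so that each rat contributes one value per region. Your sample size is six, however many pieces you cut.
5. Plot the three values for each rat, joined by a line, to see whether the order is consistent.
6. Analyze log concentrations with region as a fixed effect and rat as a random effect. Back-transform the three pairwise differences into ratios, with confidence intervals adjusted for multiple comparisons.
7. Name a region as highest if its intervals against both others lie above one. Otherwise, say which regions you could not distinguish.

Describe the result as total gadolinium per tissue volume at one week, since this assay does not distinguish the intact agent from other chemical forms. A clear regional difference can then be discussed as a real difference in retention.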